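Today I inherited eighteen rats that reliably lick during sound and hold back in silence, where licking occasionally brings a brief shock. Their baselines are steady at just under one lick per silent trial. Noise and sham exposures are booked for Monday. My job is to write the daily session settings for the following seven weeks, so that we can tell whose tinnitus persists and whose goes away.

Most people would switch the shock off, to avoid training rats to ignore their tinnitus. But suppression would then fade, carrying even my shams over the baseline cutoff. I will keep everyone's final training settings: the lowest effective one-second shock, never in the first two seconds of silence, on at most half of silent licks, capped at two per preceding band and ten per session. Tinnitus-like licking can withstand that much punishment. I will check that shams stay suppressed and interpret recoveries cautiously, since some could be relearning.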